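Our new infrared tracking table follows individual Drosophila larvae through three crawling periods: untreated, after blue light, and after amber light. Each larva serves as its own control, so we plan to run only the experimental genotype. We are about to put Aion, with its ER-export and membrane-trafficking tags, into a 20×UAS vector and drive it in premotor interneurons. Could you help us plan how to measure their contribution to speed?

A hasty result would call the first period normal crawling, although the construct might already have slowed it. Those tags improve surface delivery, so less expression is needed, and an excess can impair behaviour without activating light. Pairing within animals cannot reveal that.

Build the line in 5×UAS instead. Track dark-reared, retinal-fed larvae beside parental and no-retinal controls before using blue light. If speeds differ, exclude light leaks and reduce expression. Increase it only if speeds match and inhibition is insufficient. The evidence comes from nociception, so this comparison must settle it for crawling.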